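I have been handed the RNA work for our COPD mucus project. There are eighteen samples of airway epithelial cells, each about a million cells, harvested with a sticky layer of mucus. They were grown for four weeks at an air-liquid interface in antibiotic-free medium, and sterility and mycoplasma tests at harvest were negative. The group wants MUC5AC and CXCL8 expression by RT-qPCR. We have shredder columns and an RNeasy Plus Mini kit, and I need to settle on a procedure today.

An airway RNA preparation can contain DNA from any organism in the sample, and a DNA removal column can only catch DNA that has been released. In sputum, tough bacteria probably survive the lysis buffer and shredder, which would explain why their DNA ends up in the RNA and inflates absorbance readings. For sputum, I would vortex the lysate for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads before the gDNA eliminator column.

My samples are sticky too, but they come from cultures that tested sterile, with no antibiotics to hide an infection. There are no bacterial walls to break. I only have viscosity and human DNA to deal with, so I will use the ordinary procedure.

1. I will lyse each pellet in 600 µL of Buffer RLT Plus containing 10 µL of beta-mercaptoethanol per mL.
2. I will spin the lysate through a shredder for 2 minutes at full speed to thin it.
3. I will pass it through the gDNA eliminator for 30 seconds at 8,000 × g or more and keep the flow-through.
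4. I will mix in one volume of 70% ethanol and load the RNeasy column in portions, spinning each for 15 seconds.
5. I will wash with 700 µL of RW1 and then twice with 500 µL of RPE, spinning the last wash for 2 minutes.
6. I will elute in 30 µL of RNase-free water and measure concentration and integrity. Both readings can be interpreted normally because the RNA is human.
7. I will reverse transcribe equal amounts and measure both targets against stable reference genes, including no-template and no-reverse-transcriptase controls.

That last control will tell me whether any human DNA is contributing to the signal. I have no reason to order beads for this job.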